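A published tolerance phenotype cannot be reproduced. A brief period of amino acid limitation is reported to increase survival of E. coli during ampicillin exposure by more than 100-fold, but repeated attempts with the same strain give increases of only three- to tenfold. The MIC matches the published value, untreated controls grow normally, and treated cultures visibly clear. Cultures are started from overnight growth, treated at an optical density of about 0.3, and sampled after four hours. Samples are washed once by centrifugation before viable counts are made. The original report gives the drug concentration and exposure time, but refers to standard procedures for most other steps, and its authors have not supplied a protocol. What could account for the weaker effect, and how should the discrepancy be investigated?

The likeliest explanation is a difference in the cells' state when ampicillin is added, especially incomplete or already reversed starvation. Compare absolute survival with the published values first: low survival after limitation suggests weak protection or poor recovery, while high control survival suggests that background persisters or better recovery of damaged cells are compressing the ratio.

- Limitation may be too weak or end too soon. Residual amino acids sustain growth, and refeeding quickly restores susceptibility. Filter, rinse and transfer into warm limiting medium, confirm that growth stops, and compare 15, 30 and 60 minutes, with limitation maintained or relieved during treatment. Clearing of the limited cultures would support this cause.
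- The control may contain too many persisters. Overnight carryover and treatment at OD 0.3 can both raise the baseline. Dilute at least 1:10,000 and treat near OD 0.1.
- Counting methods may differ. Plating from minimal medium onto rich agar can miss wall-damaged survivors in fast-growing controls while barely affecting slowed cultures, which might have inflated the published ratio. To check, count both conditions on LB agar and by most probable number (replicate dilutions in drug-free treatment medium with required amino acids restored). A large effect only on plates points to recovery bias, so use the liquid counts.
- Washing may distort the counts. One wash can leave inhibitory ampicillin, and sparse pellets are easily lost. Compare with β-lactamase treatment without centrifugation, and recount at 48 hours.

Begin by crossing the two precultures with maintained or relieved limitation, including unlimited controls and three biological replicates. Sample at 0, 1, 2, 4 and 6 hours, normalising to counts at drug addition, since the ratio can depend strongly on timing.

If the gap remains, use serine hydroxamate as a positive control, obtain the authors' isolate if possible, and ask the journal to request their protocol. Failing that, report the smaller effect with the conditions tested.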